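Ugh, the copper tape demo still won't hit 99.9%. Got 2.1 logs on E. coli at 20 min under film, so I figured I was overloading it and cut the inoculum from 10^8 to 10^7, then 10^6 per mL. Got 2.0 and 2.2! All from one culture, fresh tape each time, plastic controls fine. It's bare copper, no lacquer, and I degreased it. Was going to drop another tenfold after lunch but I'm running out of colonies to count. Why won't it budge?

It most likely just needs longer. Under film, bare copper tends to kill roughly the same fraction of E. coli in a given time across a wide range of densities, so diluting only costs you colonies. That varies between setups, but your three matching results rule out overloading in yours. At one log per 10 minutes, you need about 30 minutes for 99.9%.

1. Go back to 10^8 per mL so you have survivors to count.
2. After lunch, sample fresh tape at 20, 30, 45 and 60 minutes, with matching plastic controls, plating neat through 10^-4. Check that 20 minutes still gives about two logs.
3. Use the first time that comfortably clears three logs, probably 45 minutes. Grow the demo cells the same way, since broth-grown cells can outlast plate-grown ones.

If the curve flattens, look for liquid escaping onto the adhesive or into seams, and use one wider, flat piece. If the demo must fit 20 minutes, try spreading 1 to 2 µL uncovered, which usually kills much faster, and dry the plastic control identically.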